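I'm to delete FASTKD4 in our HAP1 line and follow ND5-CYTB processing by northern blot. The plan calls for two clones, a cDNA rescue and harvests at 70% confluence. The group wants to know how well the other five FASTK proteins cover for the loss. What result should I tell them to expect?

My first guess is impaired processing. But "the other five" is a count of genes, and only expressed genes can cover for anything. When a starting material already lacks a component, taking out another leaves two gaps. Controls made from that material all inherit the first gap, so none reveals it.

Here the unseen gap could be FASTKD2, which wild-type HAP1 can lack. Reports conflict, so I can't assume either state for ours. If it is missing and overlaps with FASTKD4 in function, I would see too severe a defect and underrate compensation, even with a perfect rescue. Whether that bias occurs, and how large it is, is untested.

My forecast therefore waits on RT-PCR and immunoblots for all six members in our parent, including enriched mitochondria, with 143B as the FASTKD2 control. If FASTKD2 is absent, I'll report that and restore it in both parent and knockout. A smaller knockout effect would then support compensation. I'll also reblot the family in both clones for rises and falls, and check that rescue reverses them.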